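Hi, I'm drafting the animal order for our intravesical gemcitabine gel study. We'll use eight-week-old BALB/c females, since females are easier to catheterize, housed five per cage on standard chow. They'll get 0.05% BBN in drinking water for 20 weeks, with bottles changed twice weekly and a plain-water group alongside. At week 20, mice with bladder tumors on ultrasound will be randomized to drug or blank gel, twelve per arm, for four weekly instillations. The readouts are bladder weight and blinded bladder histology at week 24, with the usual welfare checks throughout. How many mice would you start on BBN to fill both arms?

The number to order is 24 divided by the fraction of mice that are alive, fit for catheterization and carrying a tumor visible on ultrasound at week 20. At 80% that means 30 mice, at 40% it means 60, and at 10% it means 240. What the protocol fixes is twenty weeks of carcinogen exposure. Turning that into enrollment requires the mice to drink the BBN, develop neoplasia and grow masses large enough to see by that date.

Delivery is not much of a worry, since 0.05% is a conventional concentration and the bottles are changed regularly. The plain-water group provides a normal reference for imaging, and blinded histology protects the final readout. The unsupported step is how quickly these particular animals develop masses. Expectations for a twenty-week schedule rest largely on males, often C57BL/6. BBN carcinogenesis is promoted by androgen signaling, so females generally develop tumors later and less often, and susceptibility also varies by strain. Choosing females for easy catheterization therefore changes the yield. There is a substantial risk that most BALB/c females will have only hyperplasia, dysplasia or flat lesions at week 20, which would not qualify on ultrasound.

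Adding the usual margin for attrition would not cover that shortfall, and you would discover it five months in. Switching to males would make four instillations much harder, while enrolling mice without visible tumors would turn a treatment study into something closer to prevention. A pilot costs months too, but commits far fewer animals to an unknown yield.

Before settling on one, I should ask whether a low yield is the only way this model can fail. There is another, which was observed experimentally and could not have been predicted from your design. In female BALB/c mice on standard chow, this BBN schedule can produce invasive tumors of the renal pelvis or ureter in most animals and bladder cancer in few. A sizeable share can waste or die before week 20. This rests on limited evidence, and the tumors are only the probable cause of the deaths. Still, examining bladders alone would make such losses look like nonspecific toxicity, and bladder instillations would be aimed at the wrong organ.

I would order just 20 females for a BBN pilot and leave the main order open. Track weight, posture and hematuria from the first month so that declining mice are euthanized promptly, and scan the rest at week 20. Take both kidneys and full-length ureters for histology along with every bladder, including from mice found dead. If the cancers are mostly in the upper tract, change models for the gemcitabine study.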